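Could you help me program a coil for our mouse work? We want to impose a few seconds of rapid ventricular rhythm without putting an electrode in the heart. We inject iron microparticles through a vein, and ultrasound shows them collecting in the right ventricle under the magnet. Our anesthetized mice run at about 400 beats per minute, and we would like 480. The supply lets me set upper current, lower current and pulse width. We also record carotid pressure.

Set the lower current to zero. After steady collection, try square pulses at twice the collection current, 30 ms on and 95 ms off, and verify that the field disappears between them. You will lose some particles, but resist raising the lower current or trimming the gap. Either can keep the iron in place while almost eliminating paced beats, probably because it can no longer loosen and collide with the wall. This gap is already shorter than the 160 ms used for rats and is unproven, so confirm that carotid beats follow the pulses.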